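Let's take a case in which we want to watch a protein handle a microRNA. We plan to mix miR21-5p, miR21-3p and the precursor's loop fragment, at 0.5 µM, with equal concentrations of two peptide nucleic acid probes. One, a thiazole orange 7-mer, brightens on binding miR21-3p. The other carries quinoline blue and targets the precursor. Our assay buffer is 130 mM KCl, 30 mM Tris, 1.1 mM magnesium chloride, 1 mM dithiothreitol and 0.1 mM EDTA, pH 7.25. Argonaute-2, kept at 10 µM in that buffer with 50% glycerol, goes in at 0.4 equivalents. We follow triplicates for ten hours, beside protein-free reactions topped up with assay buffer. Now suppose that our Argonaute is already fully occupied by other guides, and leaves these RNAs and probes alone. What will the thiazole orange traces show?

With Argonaute leaving the RNAs and probes alone, any difference must come from what accompanies it or from an indirect effect. The salts, Tris, dithiothreitol and EDTA are matched, and topping up matches the dilution. The unmatched components are glycerol and the protein itself.

Glycerol deserves attention because thiazole orange brightens when its internal rotation is restricted, including by viscous solvent. Here, 0.4 equivalents means 0.2 µM Argonaute, a fiftyfold dilution of the stock, leaving 1% glycerol. That raises viscosity by roughly 3%, so the fluorescence of free probe should rise by a few percent at most, and that of already constrained, bound probe by less. Glycerol also weakens duplexes, but at this concentration the melting temperature should fall by only a fraction of a degree. Appreciable brightening or strand release would require considerably more.

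The protein could also coat the vessel and reduce adsorption of the dye-bearing PNA, making the protein-free trace sag by comparison. To matter, the walls would have to remove a substantial share of a 0.5 µM probe. That is more of a concern at low nanomolar concentrations, and in a cuvette or low-binding plate it should be minor here.

The RNAs themselves determine the baseline. Much of miR21-3p will pair with miR21-5p, limiting access for the 7-mer, and the signal may drift while these species equilibrate. This happens equally in both reactions, as do bleaching and any energy transfer to quinoline blue.

The thiazole orange traces should therefore essentially overlap the protein-free traces over the ten hours, sharing any initial settling or slow drift and differing by perhaps a few percent. There should be no substantial Argonaute-dependent rise, and the buffer top-up is an adequate control at this glycerol concentration.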